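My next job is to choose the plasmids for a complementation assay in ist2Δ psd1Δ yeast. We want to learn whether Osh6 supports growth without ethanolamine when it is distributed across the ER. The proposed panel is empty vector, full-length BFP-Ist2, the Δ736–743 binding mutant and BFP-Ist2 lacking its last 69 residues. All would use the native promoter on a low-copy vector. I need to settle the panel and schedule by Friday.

Before spotting any plates, I need to image the shortened protein beside full-length Ist2 in several ist2Δ transformants, with an ER marker. Removing those 69 residues gives Ist2[1–877], which mislocalizes and looks aggregated when tagged with BFP. Failure to rescue could therefore mean that the protein is not working, wherever Osh6 needs to be. Other groups' results are not uniform, so I won't assume the outcome for ours.

I'll add a CAAX-ended version as a localization control, since that plasma membrane anchor restores the normal pattern.

The truncation stays in the panel if it spreads evenly through the ER and nuclear ring, is intact and recruits Osh6. Clumps, weak signal or the wrong location will send me to another tag or endpoint. Those are unproven options, so I'll leave time to image them too.

Once I have a construct that passes, I'll preculture the double-mutant transformants with 2 mM ethanolamine, wash them and spot them without it, reading rescue against the full-length and binding-mutant controls.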